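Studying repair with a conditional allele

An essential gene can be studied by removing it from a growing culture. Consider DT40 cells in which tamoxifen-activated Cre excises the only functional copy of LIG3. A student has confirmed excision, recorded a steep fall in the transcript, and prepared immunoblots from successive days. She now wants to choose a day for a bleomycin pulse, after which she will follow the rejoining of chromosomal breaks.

The day should be chosen by enzyme activity. Extracts lose nearly all joining by days 2 to 3, whereas the band outlasts the onset of apoptosis around day 4.

Each day, incubate whole-cell extract with cohesive-ended linear plasmid and measure the fraction joined against control dilutions. No immunoprecipitation is needed, because LIG3 dominates this reaction despite the cellular repair roles of LIG1 and LIG4. Apply bleomycin when activity is minimal and apoptosis remains low, usually on days 3 to 3.5, even with a visible band. Laboratories report mixed results, so verify this schedule locally.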